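To pull traces of lead from water, analysts use beads bearing DNA that folds around the metal. In dilute buffer, however, the DNA backbone and support also hold lead and other metals indiscriminately, so recovery overstates recognition. Loading and washing in magnesium chloride restores selectivity, probably by occupying those sites.

Lignin used to anchor enzymes has a similar habit. It captures protein even when its attachment groups have been chemically disabled, probably through its greasy backbone. Nearly complete binding therefore says little about the intended chemistry. In each case, the support supplies a second route to retention.

**Worked case**

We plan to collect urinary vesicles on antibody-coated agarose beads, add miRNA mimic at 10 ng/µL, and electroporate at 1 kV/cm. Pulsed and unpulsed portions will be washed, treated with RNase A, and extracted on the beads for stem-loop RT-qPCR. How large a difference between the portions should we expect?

Entry into vesicles is the intended route, and sticking to the coated agarose is the possible second one. Magnetic antibody beads retain enough mimic through washing and RNase to hide loading. If agarose does likewise, both portions will read high and differ little, falsely suggesting that the pulse achieved nothing. The size of the effect on this support has to be measured.

Incubate vesicle-free beads with mimic and process them as usual, remembering that they may overstate adsorption. Then try blocking the vesicle-bearing beads with poly(A) carrier RNA, starting at 25 µg/mL for five minutes before cargo is added. This should reduce the unpulsed reading. Once it does, compare 0, 1 and 3 kV/cm, because the strongest field loads more on magnetic beads, and look for enrichment that rises with field.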